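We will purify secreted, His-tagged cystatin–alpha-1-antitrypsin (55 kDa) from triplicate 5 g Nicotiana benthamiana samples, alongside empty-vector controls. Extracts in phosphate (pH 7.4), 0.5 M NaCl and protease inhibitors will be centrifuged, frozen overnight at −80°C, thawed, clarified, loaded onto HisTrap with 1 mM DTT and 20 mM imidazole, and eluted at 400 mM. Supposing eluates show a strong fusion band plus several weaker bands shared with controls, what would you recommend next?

The pattern described is what a successful first nickel step from leaf extract usually looks like. A strong band specific to the fusion samples shows that the protein was expressed, stayed soluble and has an accessible tag. The freeze-thaw step could in principle carry some fusion into the discarded pellet, since it does precipitate leaf proteins. However, a loss severe enough to change the plan would have left little to elute, and the strong band argues against that. Any partial loss would affect yield without explaining the extra bands, so the step can stay.

Because the weaker bands also appear in the empty-vector eluates, they are host proteins and not fragments of the fusion. Leaves contain proteins that bind nickel well enough to survive 20 mM imidazole, and a single jump to 400 mM releases them together with the product. The 0.5 M salt already limits ionic binding, and HisTrap tolerates 1 mM DTT, so the remaining gain lies in better separation.

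I recommend keeping the extraction and running a 20–400 mM imidazole gradient, or adding a wash at roughly 40–60 mM, then pooling the cleanest fractions. If greater purity is needed, desalt the pool and polish it by anion exchange at about pH 8 with a salt gradient. Finish by confirming the product with an anti-antitrypsin immunoblot and measuring its inhibitory activity, using equivalent empty-vector fractions as the blank.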